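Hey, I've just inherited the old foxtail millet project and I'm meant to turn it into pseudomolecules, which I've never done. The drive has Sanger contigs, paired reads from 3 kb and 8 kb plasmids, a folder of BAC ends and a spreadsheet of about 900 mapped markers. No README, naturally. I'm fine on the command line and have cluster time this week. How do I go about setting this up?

Scaffold the contigs with the pairs, smallest inserts first, then anchor the scaffolds to the nine chromosomes with the map. First find out which accession this is, because the published Yugu1 reference was built from similar Sanger data and could already include yours.

1. Make a read-only copy and start a README. Run seqkit stats and BUSCO, expecting roughly 400 Mb of contigs. Look for quality files and old AGP or ACE files, and confirm the markers have sequences or primers, linkage groups and cM positions.

2. Work out mate pairing from the read names, then trim vector and bases below about Q20. Keep the libraries separate.

3. Align with BWA-MEM and measure insert sizes from pairs within long contigs. All should face inward, with BACs typically 100 to 150 kb apart. Check by plate, since naming mistakes are common in old projects.

4. Scaffold with the 3 kb, then the 8 kb pairs. SSPACE accepts alignments converted to its tab format. Start with mapping quality 30 and three links per join.

5. Check scaffold lengths. If they are only tens of kilobases, even dense BAC pairs skip neighbors and can build interleaved chains. In that case, first join neighbors using Yugu1 or another collinear cultivar's assembly, even a fragmented draft, with at least two unique anchors supporting each join. Borrow order, orientation and approximate gaps, never bases. Once scaffolds approach the BAC insert size, add those pairs, requiring three links, or two if sparse.

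6. Place markers with BLAST, keeping unique hits at about 95% identity or better, or use in silico PCR for primers. Where a scaffold has several markers from each of two linkage groups, break it at the weakly supported join.

7. Run ALLMAPS with a CSV of scaffold, position, linkage group and cM. One marker places a scaffold, but orientation needs two at different map positions.

8. Plot genetic against physical position, expecting flat stretches around centromeres, and align to Yugu1 with minimap2. Total length excluding gaps and BUSCO should barely change. A span including gaps far above the genome size suggests interleaving. Release the chromosomes, unplaced scaffolds and AGP together.

With about one marker per 450 kb, you need megabase scaffolds to anchor most of the sequence. If yours are still much shorter, or the marker sequences are lost, use RagTag against Yugu1. Label any borrowed order as reference-guided, since it can hide rearrangements.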